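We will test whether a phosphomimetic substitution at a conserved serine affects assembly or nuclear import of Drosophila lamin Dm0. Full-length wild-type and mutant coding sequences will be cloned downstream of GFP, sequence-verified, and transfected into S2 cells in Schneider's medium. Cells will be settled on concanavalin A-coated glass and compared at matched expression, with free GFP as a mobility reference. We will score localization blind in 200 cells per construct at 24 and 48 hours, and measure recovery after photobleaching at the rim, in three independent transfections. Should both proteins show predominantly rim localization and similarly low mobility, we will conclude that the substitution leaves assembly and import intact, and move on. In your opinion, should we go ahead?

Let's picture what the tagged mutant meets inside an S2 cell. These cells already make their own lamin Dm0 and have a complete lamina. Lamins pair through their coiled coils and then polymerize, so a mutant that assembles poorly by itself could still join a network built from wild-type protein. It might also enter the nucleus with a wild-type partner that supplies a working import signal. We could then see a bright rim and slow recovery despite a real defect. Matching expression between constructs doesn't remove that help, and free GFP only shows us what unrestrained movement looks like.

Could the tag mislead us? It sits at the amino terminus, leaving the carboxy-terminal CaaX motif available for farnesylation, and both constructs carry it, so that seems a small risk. But what does that farnesyl group do to our measurements? It attaches lamin to membrane whether or not the protein polymerizes, so it could supply a rim by itself. We would be relying on photobleaching to tell attachment from assembly, yet we have no reference for an anchored, unassembled lamin. Held against the membrane and among binding partners there, it might recover very slowly too. Our two readouts would then agree because they share a bias. Retention at the envelope could likewise disguise inefficient import, since we score only where the protein ends up.

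Native lamin remains a limit on any negative result in these cells, but depleting it would leave this anchor on every tagged molecule. Removing the anchor takes only one substitution and makes localization and immobility depend much more on import and assembly. We don't know that a defect is hiding, only that the present design could hide one.

I would therefore add wild-type and mutant constructs with the CaaX cysteine changed to serine, and run all four at matched expression at 24 and 48 hours. We should compare each mutant with wild type in the same background, bleaching like compartments, because unanchored wild type will itself target the rim less well. If only the unanchored mutant is unusually cytoplasmic or mobile, the anchor was probably compensating. If both pairs match, we can report no detectable defect in cells containing native lamin.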